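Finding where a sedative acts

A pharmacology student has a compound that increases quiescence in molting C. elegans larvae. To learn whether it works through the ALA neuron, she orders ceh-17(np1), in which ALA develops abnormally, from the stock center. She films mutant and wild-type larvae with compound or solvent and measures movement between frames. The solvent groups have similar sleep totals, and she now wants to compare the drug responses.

Most people would take the matching baselines as proof that the strains are comparable and subtract solvent from drug. Here the match misleads. The stock also carries fln-2(ot611), and this or another background variant conceals low lethargus quiescence. Any difference in drug response could therefore belong to the background.

First genotype fln-2 in all strains, including mating males. Backcross to verified wild type and recover np1 homozygotes lacking ot611. Then repeat both treatments on wild type, the purchased stock and the outcrossed line in shared sessions. Expect the outcrossed baseline to fall, with shorter sleep bouts and longer motion bouts.

Next, plot each sleep bout against the motion bout before it and compare slopes between genotypes, allowing for repeated bouts within worms. Longer activity normally brings longer sleep, but this relationship is impaired in the mutant before and after outcrossing.

Whether the background also alters drug responses is unknown, and comparing the two mutant lines tests that. Placing the drug's action in ALA requires cell-specific manipulation, since SIA neurons also express ceh-17.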